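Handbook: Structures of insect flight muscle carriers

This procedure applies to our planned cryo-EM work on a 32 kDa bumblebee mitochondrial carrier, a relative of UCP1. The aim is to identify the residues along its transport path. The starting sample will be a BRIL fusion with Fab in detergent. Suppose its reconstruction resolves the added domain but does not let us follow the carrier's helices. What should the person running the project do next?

Careful linker design does not ensure a readable target. In human MTCH2, BRIL leaves the protein unmodelable, whereas a grafted UCP1 loop with an enlarged nanobody gives buildable maps. For this carrier, that approach is untested but is the first redesign to try.

1. Refine existing particles with a carrier-only mask, because processing may recover detail. Continue if the blur persists.
2. Find a poorly conserved, mutation-tolerant loop matching UCP1 residues 198–218 in position and approximate length. Replace it with that segment to provide a site for nanobody pMb65.
3. Assay transport, because the swap removes a native loop.
4. Combine chimera, NabFab-adapted pMb65, NabFab and anti-Fab nanobody at a 1:1.5:2:2.5 molar ratio overnight at 4°C. The extra binders supply mass for alignment.
5. Run size exclusion to see whether all four components coelute. Redesign the graft if they separate or transport is lost.
6. Freeze the active, intact complex and finish its reconstruction with carrier-masked local refinement, giving this priority over new BRIL linkers.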